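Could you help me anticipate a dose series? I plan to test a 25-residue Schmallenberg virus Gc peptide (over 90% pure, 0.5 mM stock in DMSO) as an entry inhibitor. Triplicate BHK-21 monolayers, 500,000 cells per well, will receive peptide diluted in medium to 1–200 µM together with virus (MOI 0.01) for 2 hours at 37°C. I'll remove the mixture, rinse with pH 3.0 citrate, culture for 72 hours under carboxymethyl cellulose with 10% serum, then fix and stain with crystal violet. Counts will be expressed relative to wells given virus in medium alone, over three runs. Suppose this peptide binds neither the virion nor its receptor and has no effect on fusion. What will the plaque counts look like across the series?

A peptide diluted from a DMSO stock brings its solvent along in proportion. Your stock is only 500 µM, so 1 µM peptide carries 0.2% DMSO, 10 µM carries 2%, 50 µM carries 10% and 200 µM carries 40%. Cells generally tolerate about 1% for two hours, but injury becomes likely at roughly 5–10%, and 20–40% at 37°C will kill much of a monolayer and may also damage the viral envelope.

Your counts will therefore fall with dose even though the peptide does nothing to entry. Expect control-like values at the lowest few micromolar, a decline somewhere in the tens of micromolar, and few or no scorable plaques at 100–200 µM, where the stain will probably reveal patchy or bare wells. Could the peptide itself also harm the cells? It might, but the solvent alone is enough to produce this curve. Because your reference wells contain no DMSO, the decline could pass for inhibition in all three runs.

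Make a more concentrated stock if solubility permits (40 mM gives 0.5% DMSO at 200 µM), or lower the top dose. Match DMSO in every well, including the reference, and measure viability in uninfected wells given the same treatments, which will also reveal any peptide toxicity. Reduce the inoculum too: MOI 0.01 is about 5,000 infectious units per well, so control plaques would merge. Aim for roughly 50–100.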